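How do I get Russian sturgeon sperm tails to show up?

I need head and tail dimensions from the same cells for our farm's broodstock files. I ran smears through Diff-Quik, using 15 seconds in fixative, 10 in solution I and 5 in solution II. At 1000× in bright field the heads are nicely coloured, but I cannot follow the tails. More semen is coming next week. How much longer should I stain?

Staining longer won't solve this. Your schedule already swells Russian sturgeon heads despite the fixative, and extra time worsens that for only faint tails. Plain eosin enlarges heads too, so set those slides aside and switch to Spermac.

Fix new smears for 5 minutes and dry them at 37 °C for 15 minutes. Stain for 1 minute apiece in A, B and C, rinsing each off with tap water, then air-dry. Expect clear tails and slender heads roughly 8 µm long. Check a few slides first, since the supporting evidence is modest.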